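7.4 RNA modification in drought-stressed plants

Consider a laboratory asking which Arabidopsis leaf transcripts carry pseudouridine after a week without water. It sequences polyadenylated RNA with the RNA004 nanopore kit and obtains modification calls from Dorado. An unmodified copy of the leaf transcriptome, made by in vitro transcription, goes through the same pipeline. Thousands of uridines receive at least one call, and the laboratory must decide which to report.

Such calls arise when Dorado classifies the current recorded as about nine bases influence the pore. With RNA004, pseudouridine usually still reads as U, so demanding the older U-to-C error discards genuine sites. C calls may reflect variants or mismapping and should never count as modified.

At non-variant positions with at least 20 classified, reference-matching reads, subtract the unmodified control's rate for that 9-mer from the modified fraction. Retain values of 20% or more, reserving high confidence for independently corroborated sites. Experience across laboratories is inconsistent, so verify performance with synthetic modified and unmodified standards.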